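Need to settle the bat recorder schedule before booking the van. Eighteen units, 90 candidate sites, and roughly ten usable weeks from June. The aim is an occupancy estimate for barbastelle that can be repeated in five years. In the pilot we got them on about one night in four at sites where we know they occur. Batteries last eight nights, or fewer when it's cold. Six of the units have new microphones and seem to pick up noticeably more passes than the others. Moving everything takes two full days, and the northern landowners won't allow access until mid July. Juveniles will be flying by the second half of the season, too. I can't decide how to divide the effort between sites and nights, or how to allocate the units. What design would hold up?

Survey all 90 sites for eight nights each, and use the spare time for revisits. At one detection in four nights, eight nights gives a 90% chance of detecting barbastelle at an occupied site, and six still gives 82%, so longer stays add little. Eight nights plus two moving days makes a ten day cycle, so book the van for seven rounds, including the final collection. That gives 126 deployments, 36 more than you need for one visit each.

Use the first four rounds for southern sites in random order, in clusters that suit the driving. From mid July, spread the northern sites across the last three rounds, alongside revisits to about 18 randomly chosen southern sites. Those revisits matter most, because otherwise you can't separate region from the arrival of flying juveniles. Keep the remaining slots for failures. If more than 36 sites are northern, take a random subset of them to protect the revisits.

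Allocate the six new microphones randomly within each region and habitat every round, and include microphone type as a detection covariate. Run all 18 side by side for a few nights beforehand to measure the difference and find any duds. If you can afford to upgrade the other twelve, do so.

Analyse nightly detection or non-detection, with date, temperature and rain also affecting detection, and allow occupancy to differ between early and late periods. Score nights after a battery dies as missing. Detections on consecutive nights tend to cluster, so check for that, and redeploy anywhere with fewer than five good nights. Expect a 95% interval of roughly 12 percentage points either way at middling occupancy, so only a large change will show in five years.

For the repeat, keep the same sites and dates, photograph each mounting position, and archive the settings and raw audio so both surveys can go through the same classifier, with barbastelle calls checked by hand.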